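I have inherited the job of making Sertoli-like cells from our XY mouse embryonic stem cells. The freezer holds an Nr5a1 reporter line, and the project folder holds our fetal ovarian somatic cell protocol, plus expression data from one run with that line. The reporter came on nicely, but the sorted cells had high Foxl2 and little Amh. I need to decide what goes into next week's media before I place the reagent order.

My first instinct is to drop BMP4, given its ovarian role in embryos. However, it is part of gonadal induction here, and removing it is untested. What I actually need is WNT inhibition, which is enough to yield functional Sertoli-like cells. I will order IWR1 and add it at 20 μM on day 4 after aggregation, leaving BMP4 at 20 ng/mL and FGF9 at 2 ng/mL. I will use the preferred 10% KnockOut Serum Replacement. Around day 8, I will look for higher Amh and lower Foxl2 than in untreated wells.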